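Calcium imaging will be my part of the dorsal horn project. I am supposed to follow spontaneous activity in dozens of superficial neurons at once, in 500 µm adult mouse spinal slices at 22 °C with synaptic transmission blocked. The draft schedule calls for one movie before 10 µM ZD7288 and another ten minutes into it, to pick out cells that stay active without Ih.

That second movie comes far too soon. In such slices, ZD7288 can need well beyond an hour to shut down nearly all Ih, and fluorescence won't tell me how much is left. A cell still flashing at ten minutes could depend on the current after all.

I'll film five minutes of baseline, keep the synaptic blockers in, and close the shutter while the drug acts. Vehicle slices will get identical timing and illumination to reveal fading. I'm moving the second movie to minutes 85–90.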